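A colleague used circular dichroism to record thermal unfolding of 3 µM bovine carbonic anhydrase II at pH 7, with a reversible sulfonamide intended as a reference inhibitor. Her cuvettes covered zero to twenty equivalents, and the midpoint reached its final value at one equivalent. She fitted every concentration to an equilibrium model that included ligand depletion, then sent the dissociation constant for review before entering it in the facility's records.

Her fit probably makes binding look too weak. It reads unchanged stability at increasing doses as poorer affinity, although sluggish release may be responsible. She should check the active concentration and refit through only the unliganded and first saturated midpoints.

This correction is empirical and needs testing for her enzyme. She should remeasure at pH 5, where affinity drops, with matching unfolding parameters. Multiplying each Kd by the fractions of deprotonated sulfonamide and of enzyme carrying zinc-bound water at that pH gives intrinsic values. I would approve the entry if they match within about twofold.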